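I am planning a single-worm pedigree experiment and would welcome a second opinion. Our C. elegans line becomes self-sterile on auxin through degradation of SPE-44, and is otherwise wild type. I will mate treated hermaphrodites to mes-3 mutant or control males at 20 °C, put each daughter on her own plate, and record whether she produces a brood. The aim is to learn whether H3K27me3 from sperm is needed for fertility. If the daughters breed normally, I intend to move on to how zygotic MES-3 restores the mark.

Fertility scores after a cross with unmarked sperm reflect the mother's background as well as the father's chromatin. The known sterility reportedly arises when mothers combine mes-3/+ with homozygous fem-2(ts). Your auxin line has neither, so normal broods would not establish restoration. Indeed, most daughters of sensitized mothers are sterile even with a functional mes-3 copy.

Begin your pedigrees with a mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock grown at 15 °C. Put L4s at 24 °C and use their green, feminized daughters after verifying that they have no offspring alone. From the cool stock, take non-green males as test sires and green brothers as controls. Breed and raise the singled daughters at 15 °C. Over three or more independent runs, compare sires among homozygous daughters and again among heterozygous ones.

Run the auxin cross next to this. If only the sensitized cross gives sterility, investigate maternal genotype and rearing temperature separately before pursuing zygotic MES-3. You will need your own comparison, since the maternal requirement is unexplained and only lightly documented. Attach the mothers' genotype and the temperatures to whatever you conclude.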